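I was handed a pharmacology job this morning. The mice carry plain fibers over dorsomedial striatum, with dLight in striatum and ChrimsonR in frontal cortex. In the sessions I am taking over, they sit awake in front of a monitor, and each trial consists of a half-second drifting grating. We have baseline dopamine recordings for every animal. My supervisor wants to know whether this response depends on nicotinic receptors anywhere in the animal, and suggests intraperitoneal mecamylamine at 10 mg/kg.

My first thought is whether an injection could give a false negative. That happens when dopamine is evoked by optogenetic stimulation of cortical terminals, where the response can survive systemic mecamylamine and the drug needs to be infused at the recording site. These mice have the opsin, but the trigger on every trial is a grating. Visually evoked dopamine in this region is sensitive to systemic dosing, and the question does not require me to locate the receptors. The injection and the existing fibers will do.

I will record a baseline, inject 10 mg/kg, and repeat the same gratings after a fixed delay. Each mouse will also receive saline on a separate day, with matched timing and counterbalanced order, to account for handling, habituation and bleaching.

For each session, I will calculate 100 × post-injection peak / baseline peak, then compare drug with saline within animals. If the drug causes the larger drop, I will report that the response depends partly on nicotinic signaling, without assigning a site.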